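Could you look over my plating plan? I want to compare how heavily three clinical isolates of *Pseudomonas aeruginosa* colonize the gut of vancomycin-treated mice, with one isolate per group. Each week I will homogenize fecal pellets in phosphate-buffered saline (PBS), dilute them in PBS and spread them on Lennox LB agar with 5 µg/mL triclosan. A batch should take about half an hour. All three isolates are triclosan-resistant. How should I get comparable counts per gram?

A colony count records only the cells that can grow on your agar after your handling. Despite their resistance, *P. aeruginosa* cultures held in PBS for half an hour lose a quarter to four-fifths of their count on LB-triclosan, depending on strain, while still growing without triclosan. In feces, limited evidence suggests that the shortfall can exceed tenfold for one strain and be undetectable for another. That could pass for a colonization difference.

The change that matters is to plate on Vogel–Bonner minimal (VBM) agar without triclosan, which works for feces from vancomycin-treated mice.

1. Weigh 10–100 mg of feces and homogenize it in 1 mL PBS.
2. Spin for 30 seconds at 1,100 × g.
3. Dilute the supernatant tenfold serially in PBS and plate on VBM.
4. Process feces from uninoculated, vancomycin-treated mice alongside, to confirm that VBM suppresses their flora.
5. Divide colonies by the volume plated, multiply by the dilution factor and homogenate volume, and divide by grams of feces.

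Processing in LB protects pure cultures, but that isn't established for feces, so base your comparison on VBM counts.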